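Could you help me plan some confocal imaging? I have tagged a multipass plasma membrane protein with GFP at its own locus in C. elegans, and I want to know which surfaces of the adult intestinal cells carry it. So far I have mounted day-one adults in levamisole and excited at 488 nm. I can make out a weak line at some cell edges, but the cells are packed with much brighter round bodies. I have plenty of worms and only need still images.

Fix the worms briefly in 95°C water before imaging. The round bodies are probably autofluorescent gut granules, and raising the gain on live animals amplifies them along with your protein. Heat nearly eliminates their fluorescence at 488 and 561 nm, while membrane-anchored GFP generally keeps its brightness and position. The handling details below are starting points.

1. Confirm that the tag is on the membrane-spanning protein, as yours is. Soluble, peripheral membrane, nuclear interior and mitochondrial reporters become dim or disorganized and should be imaged live.
2. Rinse the adults in S medium and leave them in a minimal volume in a 1.7 ml polypropylene tube. Leave out levamisole, which can cause artifacts such as elongated nuclei during fixation.
3. Add about 1 ml of water preheated to 95°C. Pilot times from a few seconds to a minute, and adopt the shortest that removes the granule signal.
4. Cool promptly, let the worms settle, and return them to S medium.
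5. Mount them on a grooved 10% agar pad cut smaller than the coverslip, and seal with beeswax. Spares keep for months at 4°C with sodium azide.
6. On the same day, image live siblings in 3 mM levamisole, along with fixed and live untagged worms. Keep acquisition and display settings identical.
7. From mean intestinal intensities in the untagged worms, calculate (fixed − background)/(live − background). This remaining fraction should be far below one.
8. Compare fixed and live tagged worms in granule-free regions. Check pattern as well as brightness, since a bright reporter can still have lost its organization.

Do not skip the controls, because the method rests on paired images from small samples and its mechanism is unknown. Heat also rounds the normally ribbon-like lumen. If you go on to measure apical-to-basolateral ratios, which have not been validated after fixation, use matched optical sections and check them against live animals.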